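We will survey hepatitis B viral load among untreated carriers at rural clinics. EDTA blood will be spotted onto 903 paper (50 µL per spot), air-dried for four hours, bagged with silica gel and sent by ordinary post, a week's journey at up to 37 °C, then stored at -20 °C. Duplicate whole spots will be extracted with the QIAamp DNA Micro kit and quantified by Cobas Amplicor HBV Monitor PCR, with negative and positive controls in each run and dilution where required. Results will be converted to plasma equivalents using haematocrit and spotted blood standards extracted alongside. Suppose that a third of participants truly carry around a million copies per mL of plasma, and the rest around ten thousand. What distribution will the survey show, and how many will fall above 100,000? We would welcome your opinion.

I would first check whether a spot holds enough virus. At a haematocrit of 45%, 50 µL of blood contains about 28 µL of plasma, giving roughly 280 copies in your lower group and 28,000 in your upper group. If, as a rough allowance, a tenth to a quarter reaches the PCR, the lower group still supplies 30 to 70 copies. That is measurable, although noisy. The kit's carrier RNA helps recovery at this level, and your spotted standards correct for DNA retained by the paper or column.

The journey deserves thought because the standards may not share it. To pull the upper group below 100,000, heat, damp or tighter binding to the paper would have to remove 90% of the recoverable target. However, 903 paper is untreated cellulose, EDTA restrains nucleases, and silica gel removes the water needed for hydrolysis and mould growth. The target is also a short stretch of DNA, which tolerates some fragmentation. With dry spots in sealed bags, I would expect losses of less than roughly twofold over a week at 37 °C.

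Haem, EDTA, guanidine and ethanol could each inhibit PCR, but the column washes and drying spin remove nearly all of them. Residual effects should be shared by the standards and tracked by the assay's quantitation standard, provided you still add it when substituting the QIAamp extraction. A tenfold error from this source is unlikely.

I expect the survey to recover the true distribution, with two well-separated peaks on a log scale near 10,000 and 1,000,000 copies per mL of plasma. The lower peak will be somewhat broader, and both may sit slightly low. Each is tenfold from your threshold, against likely measurement scatter of roughly twofold, so about one third of participants will fall above 100,000. The plan is sound for this purpose.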